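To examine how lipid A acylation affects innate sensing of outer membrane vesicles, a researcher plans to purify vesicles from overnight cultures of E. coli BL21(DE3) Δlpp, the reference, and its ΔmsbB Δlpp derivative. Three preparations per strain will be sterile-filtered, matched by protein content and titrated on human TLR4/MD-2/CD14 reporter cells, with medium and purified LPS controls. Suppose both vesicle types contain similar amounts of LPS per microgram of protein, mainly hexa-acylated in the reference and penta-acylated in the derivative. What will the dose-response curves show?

Your reporter most likely reads NF-κB activation, so it is worth asking what would light it up if lipid A did nothing. Vesicles also carry lipoproteins, even without Lpp, along with peptidoglycan fragments and sometimes flagellin. To hide the difference, these would have to signal at doses as low as hexa-acylated LPS does. That is unlikely in the usual HEK293-based line, which has little functional TLR2 and responds weakly to external peptidoglycan, while BL21 is a poor source of flagellin. They might add some signal at the highest doses, which the matching TLR4-negative line would reveal.

The derivative could also contain a little hexa-acylated lipid A, for example through palmitate addition by PagP. That could supply some residual activity, but erasing the contrast would take a substantial share, and your material is mainly penta-acylated. Human TLR4/MD-2 responds poorly to that form, which can even compete with stronger agonists. Similar LPS content per microgram also makes protein matching a fair comparison.

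You should see a strong, saturating response to the reference vesicles and a much weaker response to the ΔmsbB vesicles. Expect the derivative's curve to shift to the right, as a rough estimate by tenfold or more, probably with a lower plateau. Medium should remain at baseline and purified hexa-acylated LPS should respond strongly. Titrate over five or six orders of magnitude, down into picograms of protein per millilitre, because saturating doses can understate the gap. The difference can reasonably be attributed to lipid A acylation.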